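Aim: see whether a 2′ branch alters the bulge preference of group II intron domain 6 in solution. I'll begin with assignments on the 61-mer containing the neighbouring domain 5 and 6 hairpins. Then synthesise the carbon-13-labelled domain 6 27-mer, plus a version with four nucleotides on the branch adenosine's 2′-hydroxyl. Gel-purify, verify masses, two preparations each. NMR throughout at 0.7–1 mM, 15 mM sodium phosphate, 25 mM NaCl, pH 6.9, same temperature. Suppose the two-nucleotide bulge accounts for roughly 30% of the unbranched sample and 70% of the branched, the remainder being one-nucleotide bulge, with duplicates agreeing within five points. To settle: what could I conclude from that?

The 27-mer lacks domain 5, so any contacts between the hairpins are lost, and the fold balance could differ from that in the 61-mer. Could this masquerade as an effect of branching? It would if I compared an unbranched 61-mer with a branched 27-mer. But both percentages come from the same 27-mer, in the same buffer and at the same temperature, and the 61-mer serves only for assignments. Domain 5 is equally absent from both samples, so its removal cannot account for the difference between them. The aim concerns domain 6 in solution, which is what this pair tests.

The shift is about 40 percentage points, roughly eight times the largest disagreement between duplicates, so variation between preparations is not a plausible explanation either. The ratio of two-nucleotide to one-nucleotide bulge goes from 30:70, or 0.43, to 70:30, or 2.3. That is a change of about 5.4-fold in the equilibrium constant, equivalent to roughly 1 kcal/mol (4 kJ/mol) near room temperature. This is a modest energy, but enough to reverse the preference between two closely balanced folds, with both remaining well populated.

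I could conclude that, under these conditions, a four-nucleotide 2′ branch on the branch adenosine switches the preferred fold of isolated domain 6 from the one-nucleotide bulge to the two-nucleotide bulge, favouring the latter by about 1 kcal/mol more than in the unbranched RNA.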